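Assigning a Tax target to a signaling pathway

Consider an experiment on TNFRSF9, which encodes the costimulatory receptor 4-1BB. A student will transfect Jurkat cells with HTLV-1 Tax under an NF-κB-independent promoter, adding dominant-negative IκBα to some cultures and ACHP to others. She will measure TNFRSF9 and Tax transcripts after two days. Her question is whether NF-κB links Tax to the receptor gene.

The design also needs a protein measurement. Tax is stabilized by NF-κB activity in these cells, and both interventions deplete it while its mRNA changes little. Mutants such as M22 are likewise less abundant. All three approaches could therefore silence a target simply by removing its activator.

Since laboratories disagree in their findings, test for depletion directly. Blot Tax from the same harvest as the RNA, within the linear range and against a loading control. Use three independent experiments with vehicle and vector controls, verifying inhibition and cell health. A distinct, undiminished band permits the conventional interpretation.

Where Tax declines reproducibly, the proposed control, still to be proven in practice, is to equalize it. Dilute the Tax plasmid with empty vector in uninhibited cells, confirm comparable fractions of expressing cells, and plot TNFRSF9 induction against Tax protein. The curve is informative only where Tax still induces appreciably, and it cannot exclude stress or off-target effects. Report inhibited samples on the curve as compatible with Tax depletion, and those well under it as evidence for an added NF-κB contribution.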